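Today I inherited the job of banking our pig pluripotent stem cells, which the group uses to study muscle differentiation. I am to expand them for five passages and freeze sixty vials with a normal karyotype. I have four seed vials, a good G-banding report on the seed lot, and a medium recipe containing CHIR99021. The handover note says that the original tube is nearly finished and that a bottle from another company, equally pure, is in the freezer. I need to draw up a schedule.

The bottle from another company is what catches my eye. In rat ES cells, a change of CHIR99021 supplier can leave twice as many cells aneuploid, or more, after about three passages, even when the stated purities agree. Growth and death may give no warning. If I simply expanded the cells and watched the colonies, I could freeze sixty bad vials under a good seed report.

The evidence is narrow, and I do not know that it carries over to pig cells or to our dose. I can find out with one seed vial, so that goes first on the schedule.

1. I will keep the other three vials frozen and save the original inhibitor for the control, ordering more if it will not last.

2. I will thaw one vial into two media that are identical except for the inhibitor's maker. If a second karyotyped line is available, I will split that too.

3. I will carry both through at least three passages on our normal timetable.

4. I will ask for blind scoring of around 55 G-banded spreads each, with gains and losses listed by chromosome against the normal 38. That offers about an 80% chance of detecting a 25-point decrease. The customary twenty could easily miss it.

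5. I will compute the decrease, p_old − p_new, and its approximate 95% margin, 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is the euploid proportion and n is the number of spreads.

6. I will use the new bottle only if its culture meets our banking standard and the interval excludes a decrease we have agreed is unacceptable. Ambiguity means reading more spreads. Failure means expanding an untouched seed vial with the original company's product.

7. I will karyotype the finished bank before release and put the supplier and lot on every report.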